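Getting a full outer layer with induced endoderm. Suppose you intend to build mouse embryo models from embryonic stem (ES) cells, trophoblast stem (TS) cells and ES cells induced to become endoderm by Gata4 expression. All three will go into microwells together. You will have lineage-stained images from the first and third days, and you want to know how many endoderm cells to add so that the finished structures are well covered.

Resist adding extra endoderm as insurance. In mixtures made with mouse extraembryonic endoderm (XEN) lines, a surplus can seal off the ES cluster, leaving a handsome coat with TS stranded outside. Laboratories differ in what they see, and the XEN doses have not been established for induced cells, so treat this as a fault to look for.

What to try first: Give each microwell four to five endoderm, five to six ES and about fourteen TS cells.

What to inspect: By day 3, a single ES compartment should touch a single TS compartment, with one endoderm layer around both. Partial coverage on day 1 is no reason to stop if ES and TS touch.

How to test your cells: Run five and ten endoderm cells side by side three times, holding the other numbers fixed. On both days, classify about 100 structures per dose for excluded TS, full coverage and correct arrangement.

What to choose: If ten repeatedly excludes more TS, use five, testing intermediate amounts if final coats have gaps. Otherwise, move to ten only for a reproducible gain in correct structures.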